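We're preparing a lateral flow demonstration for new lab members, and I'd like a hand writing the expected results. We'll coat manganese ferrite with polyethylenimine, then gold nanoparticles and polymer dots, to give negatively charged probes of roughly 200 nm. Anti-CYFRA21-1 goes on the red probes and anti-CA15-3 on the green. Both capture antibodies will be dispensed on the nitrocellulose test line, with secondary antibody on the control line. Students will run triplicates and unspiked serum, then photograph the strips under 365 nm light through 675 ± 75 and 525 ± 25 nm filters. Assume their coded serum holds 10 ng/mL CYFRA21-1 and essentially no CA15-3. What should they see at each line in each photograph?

The red photograph (675 nm) should show bright test and control lines. The green photograph (525 nm) should show only a bright control line, with the test position at background. Triplicates should agree, and marker-free unspiked serum should give only control lines in both.

CYFRA21-1 bridges red probes to their capture antibody, green probes have no antigen to bridge them, and the secondary antibody catches both. Could sharing a line produce a false green band? That would require substantial cross-binding or spectral leakage. The antigens are unrelated, the negative charge discourages nonspecific sticking, and the filter windows (600–750 and 500–550 nm) are well separated, with red dots emitting very little green light.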